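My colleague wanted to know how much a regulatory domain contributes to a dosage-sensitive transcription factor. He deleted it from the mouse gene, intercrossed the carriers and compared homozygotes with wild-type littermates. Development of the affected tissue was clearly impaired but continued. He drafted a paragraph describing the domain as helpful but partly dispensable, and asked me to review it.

That conclusion needs a protein measurement. Such deletions can raise abundance two- to threefold, letting extra weakened protein soften even an obvious defect. He should have bred deletion-over-null mice alongside homozygotes, and should start now. Using intracellular flow on stage-matched cells and an antibody against a retained region, he should calculate (mutant − null)/(wild type − null) from geometric means. Whichever of the two genotypes scores nearest one becomes his main comparison with wild type. The precedent is a single factor, so his own measurement must decide.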